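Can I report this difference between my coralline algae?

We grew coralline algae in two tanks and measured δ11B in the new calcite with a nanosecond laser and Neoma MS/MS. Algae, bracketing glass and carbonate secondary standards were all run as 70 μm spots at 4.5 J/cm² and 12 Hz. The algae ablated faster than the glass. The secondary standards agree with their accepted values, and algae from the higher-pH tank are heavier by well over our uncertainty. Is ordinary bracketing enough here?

Best answer: Yes. On this kind of system, spuriously high carbonate δ11B is a concern when the sample beam is wider than the one used on the glass. You ran everything at 70 μm under the same conditions, so that cause is absent. Faster ablation does not call for a smaller spot, because diameter is what needs to agree. Normalise each analysis to its neighbouring glass measurements, propagate the uncertainties as usual, and report the difference between tanks together with your laser settings and secondary standard results.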